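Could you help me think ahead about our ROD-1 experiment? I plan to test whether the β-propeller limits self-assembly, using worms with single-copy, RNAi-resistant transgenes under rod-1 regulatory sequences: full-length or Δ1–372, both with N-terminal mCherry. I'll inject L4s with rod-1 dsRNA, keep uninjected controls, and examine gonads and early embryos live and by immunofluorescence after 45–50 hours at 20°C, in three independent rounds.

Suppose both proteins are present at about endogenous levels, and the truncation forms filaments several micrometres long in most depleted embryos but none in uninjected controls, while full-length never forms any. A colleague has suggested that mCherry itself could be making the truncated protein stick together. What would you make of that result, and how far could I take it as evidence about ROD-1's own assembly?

The tag explanation depends on whether mCherry's contribution really cancels between constructs. Both carry the same tag at similar abundance, but the deletion places it beside a different part of ROD-1, and weak contacts can add up within a polymer. However, mCherry is largely monomeric, expression is near endogenous, and the full-length fusion never forms filaments, even after depletion. To be the main cause, the tag would have to create a deletion-specific interaction strong and directional enough to build micrometre-long structures. That is much less likely than exposure of an assembly surface in ROD, a coat-like protein whose complex, RZZ, builds the kinetochore corona in other animals. A modest tag effect on filament length or stability would leave the conclusion intact.

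The uninjected comparison holds the fusion and its junction constant, showing that the tagged truncation does not inevitably clump. Depletion removes competition for partners as well as intact ROD-1 that could enter and cap a polymer. Either could explain why filaments appear only after RNAi, so this comparison shows suppression by endogenous ROD-1 without identifying the mechanism.

A more relevant limit is that deleting the propeller also removes its contacts, notably with Zwilch (ZWL-1), while the embryo still supplies CZW-1 and other factors. The restraint could therefore act through a partner, and the filaments need not consist of ROD-1 alone.

The result would be good evidence that residues 1–372 normally restrain ROD-1's higher-order assembly in embryos, with mCherry an unlikely cause, and the experiment can proceed as planned. It would not establish direct autoinhibition or polymerization of ROD-1 by itself, which would require purified proteins. Co-staining for CZW-1 and ZWL-1 would help define the filaments, and an untagged truncation detected by immunofluorescence could formally answer the colleague, although the main interpretation need not wait for it.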